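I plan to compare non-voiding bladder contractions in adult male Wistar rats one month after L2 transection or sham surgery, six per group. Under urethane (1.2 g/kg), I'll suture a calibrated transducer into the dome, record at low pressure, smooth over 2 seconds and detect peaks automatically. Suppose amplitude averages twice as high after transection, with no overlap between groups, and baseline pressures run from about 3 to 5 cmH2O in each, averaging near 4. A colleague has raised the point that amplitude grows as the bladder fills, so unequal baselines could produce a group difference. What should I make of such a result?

The colleague's mechanism is real, since stretching the bladder wall tends to enlarge spontaneous contractions. To explain this result, however, the transected animals would need systematically higher baselines. Both groups span about 3 to 5 cmH2O and average near 4, so any mean mismatch is a fraction of 1 cmH2O. Amplitude would have to double over that fraction. Such steep dependence would also spread amplitudes widely within each group and make the groups overlap, which did not happen.

Equal pressure does not guarantee equal volume, because a month of spinal injury can enlarge and thicken the bladder. That remodelling could contribute to the larger contractions, but it is a consequence of transection and leaves the comparison at matched pressure valid. It does mean that pressure amplitude cannot be read directly as force per unit of muscle.

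The result supports a roughly twofold increase in non-voiding contraction amplitude after L2 transection, at comparable low pressures under urethane. Unequal baselines are not a credible explanation. Plotting each animal's amplitude against its baseline should show this clearly, while deciding between neural and muscular causes would take a separate experiment.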